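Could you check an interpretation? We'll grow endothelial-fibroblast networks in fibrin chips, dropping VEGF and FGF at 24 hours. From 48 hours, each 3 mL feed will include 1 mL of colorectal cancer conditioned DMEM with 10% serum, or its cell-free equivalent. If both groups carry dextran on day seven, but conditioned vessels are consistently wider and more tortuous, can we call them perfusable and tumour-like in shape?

Whenever a stimulus drives something to assemble, I ask whether it's strong enough to impair the result, since benefit can reverse at high doses. Yeast engineered for protein removal can clear the target less completely when the necessary receptor is heavily overproduced.

For vessels like yours, that reversal appears at half or more conditioned medium, where shapes become extreme and perfusion unreliable. Your feed works out to one-third, on the growth-factor schedule known to suit it, and dextran passage would show that the networks function.

So yes, draw that conclusion. Keep the recipe, and report diameter and tortuosity against your cell-free control as planned.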